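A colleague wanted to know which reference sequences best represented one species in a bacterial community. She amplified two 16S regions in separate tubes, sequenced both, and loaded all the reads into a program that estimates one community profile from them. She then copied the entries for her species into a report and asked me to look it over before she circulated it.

The report needs single-region runs beside the combined one. It is natural to assume that a second region can only remove candidates, but the program fits read counts and expects each reference to contribute equally to every region it amplifies. When PCR favors a species in one region, the fit can absorb the excess by adding references predicted to amplify only there. Sequencing errors bring in close relatives too.

Combining helps on average, yet a substantial minority of species, perhaps two in five, are better resolved by their best single region. That fraction rests on little evidence, so she should test her own species as follows.

1. Build the database for her primers and read length, allowing two mismatches per primer.
2. Remove reads below 0.01% of their region's total, and exclude references that match a region's primers perfectly but receive no reads there. A shallow library can eliminate a rare, real taxon at this step.
3. Reconstruct the whole community three times with identical settings, once from each region and once from both.
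4. In each run, gather every group of indistinguishable references assigned to the species. Divergent gene copies and errors can spread one organism over several groups.
5. Split each group's frequency equally among its members, and rescale these shares to sum to one within the species. From these proportions p, calculate ambiguity as exp(−Σ p ln p), the effective number of candidates.
6. Report all three values, and provisionally adopt the list with the lowest.

If the combined run loses, she should compare the species' read counts between regions and look for added references that amplify in only one. Picking the narrowest list is not a validated rule, so she should check it against both regions' reads and, ideally, an isolate's full-length Sanger sequence. No run can find a sequence that the database lacks.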